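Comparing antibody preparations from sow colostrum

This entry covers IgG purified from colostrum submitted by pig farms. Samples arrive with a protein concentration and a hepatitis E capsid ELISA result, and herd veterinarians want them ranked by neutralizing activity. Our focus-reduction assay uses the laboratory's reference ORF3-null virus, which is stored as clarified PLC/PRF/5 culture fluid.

The reference virus came from PLC/PRF/5 cells, which release enveloped particles efficiently even without ORF3. Used untreated, it can make active IgG appear inactive.

1. Bring the fluid to 1% sodium deoxycholate and incubate for 2 hours at 37°C. This essential step uncovers the capsid. Reserve a mock-treated sample for comparison.
2. Centrifuge in a 50 kDa polyethersulfone unit at about 3,300 × g for 10 minutes, saving the retentate, to reduce detergent carryover.
3. Apply similarly processed virus-free medium to cells, and exchange buffer if it is toxic, because damaged cells can mimic neutralization.
4. Measure focus-forming units again, since processing can change the infectious dose.
5. Challenge both preparations with known positive and negative antibodies. The supporting evidence is limited to sera and one strain, so confirm that positive IgG gives a graded response after treatment.
6. Equalize IgG concentrations so that rankings are comparable, then pilot fourfold dilutions with about 100 focus-forming units for 1 hour at 37°C.
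7. Report 50% endpoints as anti-capsid activity, because stripped virus cannot establish whether piglets are protected.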